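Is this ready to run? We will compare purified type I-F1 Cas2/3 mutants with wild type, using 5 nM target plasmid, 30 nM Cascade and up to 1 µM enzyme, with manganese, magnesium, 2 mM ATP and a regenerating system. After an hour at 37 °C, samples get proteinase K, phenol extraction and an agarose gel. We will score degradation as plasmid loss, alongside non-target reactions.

You are judging one component by an endpoint while another also acts on the target. That misleads whenever the second can produce the endpoint itself, rather as impaired mice stay on an upturned grid, probably by using their tails and hind paws. In cells, Cascade binding alone suppresses M13 plaques, so dead Cas2/3 mutants appear competent.

For that to happen here, binding would have to remove your band, perhaps by holding DNA in the well. But you strip off the proteins before loading, so plasmid that was merely bound will run as intact plasmid.

Go ahead as written. Load equal amounts, count nicked circles as surviving plasmid, and compare each mutant with wild type at the same concentration. You can read target-specific loss as degradation.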